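A worm geneticist naturally assumes that a mutation which rescues heat-sensitive embryos will do so again when rebuilt in a clean strain. Yet at the screening temperature nearly all may die, possibly because helper variants are missing. Slightly cooler conditions reveal the rescue.

Survival demands a minimum of function, and any test with such a minimum can turn a partial effect into an apparent absence.

**Worked case**

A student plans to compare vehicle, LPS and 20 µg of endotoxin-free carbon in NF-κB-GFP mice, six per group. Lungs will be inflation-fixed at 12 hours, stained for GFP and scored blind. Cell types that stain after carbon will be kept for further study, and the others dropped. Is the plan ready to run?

Visible staining corresponds to hatching, and carbon to the partial rescuer. LPS proves only that a large effect passes the test. The carbon sections can be expected to look like vehicle even though the lungs are inflamed, probably because activation is too slight for the stain. The student would discard every cell type, including the type II cells that induce chemokines.

The plan therefore needs revision. No small adjustment like the geneticist's cooling is established for this stain, so the decision should rest on qPCR of isolated populations. Purify lavage macrophages, and recover type II cells from dispase digests by removing leukocytes and fibroblasts. Assay Cxcl1, Cxcl2, Cxcl5, Nfkbia and Nfkbiz in at least four independent preparations. Retain any population with reproducible induction of several genes over vehicle, regardless of staining.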